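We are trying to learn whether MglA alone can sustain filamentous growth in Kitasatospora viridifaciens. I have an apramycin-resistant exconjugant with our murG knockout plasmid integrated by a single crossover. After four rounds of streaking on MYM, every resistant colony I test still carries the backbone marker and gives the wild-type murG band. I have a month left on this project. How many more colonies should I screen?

Change the plates before screening any more. Your integrant still has murG, and the second crossover that removes it is being attempted on MYM. That medium can prevent recovery of this mutant despite supporting it well afterwards, so your result does not show that MglA is inadequate.

Make L-phase medium (LPMA) from 20% sucrose, 0.5% glucose, 0.5% yeast extract, 0.5% peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. Autoclave it, then supplement with 25 mM magnesium chloride and 5% horse serum.

Restreak the integrant on LPMA with 50 µg/mL apramycin at 30°C, allowing about a week, and do the backbone-sensitivity screen on LPMA as well. Start a fresh conjugation with LPMA selection to obtain independent isolates. Because each cell holds multiple chromosomes, accept only candidates with no intact murG by sensitive PCR.

Put those straight onto MYM, before wall-free variants can accumulate, and inspect the hyphae beside the parent a week later.

I cannot give you a colony number, because no recovery frequency is established. Screening some MYM colonies alongside will show whether the switch helps.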